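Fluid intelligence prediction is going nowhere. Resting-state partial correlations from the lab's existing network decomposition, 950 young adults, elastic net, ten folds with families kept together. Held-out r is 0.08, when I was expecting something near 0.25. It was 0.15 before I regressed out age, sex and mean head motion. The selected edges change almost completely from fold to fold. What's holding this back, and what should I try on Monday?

Most likely the signal is weak and spread across many edges, which elastic net handles badly, hence the changing selections. Your target may also be optimistic, since published values near 0.25 often involve less confound removal.

On Monday, run ridge on all edges with nested tuning, repeated family-grouped folds and deconfounding fitted within training folds. Then try tangent-space features, using every available run.

If that stalls, predict age or sex without deconfounding. Near-chance sex classification suggests mismatched IDs or poor features. If that works, suspect a noisy test score and try a cognitive composite. If your decomposition has under about 50 nodes, try 100 to 200.

Keep the confound correction, and fix this shortlist beforehand. With uncertainty of about 0.06 either way, an honest result may be only 0.1 to 0.2.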